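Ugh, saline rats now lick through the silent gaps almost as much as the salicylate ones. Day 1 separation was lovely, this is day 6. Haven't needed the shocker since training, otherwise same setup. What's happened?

Almost certainly extinction. After six days without shock, the saline rats have learned that licking in silence is safe. Plot their suppression by day: a steady decline fits, whereas a sudden jump suggests noise in the gaps or changed water restriction.

Your early sessions are the informative ones, so analyse the extinction curves and don't read day 6 as tinnitus disappearing.

To reuse these rats, allow about a week of washout, check the shocker works, and retrain everyone to criterion off drug. Then keep mild shock unchanged throughout testing in both groups: the lowest current that interrupts licking, on at most half of silent licks, ten shocks maximum per session. This holds controls steady, and tinnitus-like licking can survive it. Daily dosing might still teach rats to suppress to their tinnitus, so watch for fading separation and intersperse drug-free refreshers. For shock-free testing, use only two or three widely spaced sessions against concurrent saline controls.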